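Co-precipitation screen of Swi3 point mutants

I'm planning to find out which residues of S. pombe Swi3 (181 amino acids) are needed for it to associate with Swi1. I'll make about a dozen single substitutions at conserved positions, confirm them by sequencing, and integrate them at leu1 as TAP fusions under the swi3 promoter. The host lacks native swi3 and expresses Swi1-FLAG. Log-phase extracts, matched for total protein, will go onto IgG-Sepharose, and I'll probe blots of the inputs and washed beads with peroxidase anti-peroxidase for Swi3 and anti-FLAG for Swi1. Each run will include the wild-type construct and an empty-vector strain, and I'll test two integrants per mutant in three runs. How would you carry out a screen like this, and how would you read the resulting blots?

If this screen misled you despite clean controls, the likeliest cause would be a mutant that accumulates normally but is misfolded, and gets labelled a contact residue. That is quite plausible for buried conserved positions in a small protein. It limits the structural interpretation, but such a residue is still needed for association, which is what you're asking.

The opposite error would be a defective mutant recovering Swi1 through shared chromatin, which the empty vector wouldn't reveal. This would need to supply a large share of the wild-type signal, and that is unlikely for a stable heterodimer recovered from cleared, washed extract. Nuclease treatment makes it less likely still.

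Protein A in the TAP tag can also bind your detection antibodies, giving a band on the FLAG blot. But Swi3-TAP runs at roughly 40–45 kDa and Swi1-FLAG above 110 kDa, so they are easily distinguished.

I'd go ahead as planned. Bead-beat cells cold in buffer containing about 150 mM salt, 0.1% NP-40 and protease inhibitors, treat with Benzonase and magnesium, and clarify. Bind matched extracts for one to two hours at 4°C, wash three or four times identically, and elute in SDS buffer. Keep exposures unsaturated, using a wild-type dilution series.

Read the inputs first, then divide bead Swi1 by bead Swi3 and compare with wild type in the same run. The empty vector should give essentially no Swi1 on the beads. Normal Swi3 recovery with little Swi1, despite adequate input, identifies a residue needed for stable association, while a normal ratio means that substitution is tolerated. Scarce Swi3 suggests an expression or stability defect and leaves binding unresolved. If input Swi1 falls, which can follow loss of its partner, check whether its recovery falls further before scoring a binding defect.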